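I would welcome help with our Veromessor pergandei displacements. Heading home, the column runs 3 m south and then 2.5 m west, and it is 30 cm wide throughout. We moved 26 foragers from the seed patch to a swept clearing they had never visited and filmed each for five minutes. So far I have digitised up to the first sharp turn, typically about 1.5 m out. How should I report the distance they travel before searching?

Digitise the remaining footage first, because those ants may be turning west to follow their second leg. They can do so without scent or familiar views, and well short of the corner, so 1.5 m does not establish search.

Place the fictive bend 3 m south of release and the nest 2.5 m west of that. Your leg bearings are 180° and 270°, each with a tolerance of arctan(half-width/length), about ±3°.

Start a new segment at every turn over 60° maintained for 20 cm or more. Measure headings from segment starts, and apply a Rayleigh test to each successive set (Z = nr², for n ants with mean resultant length r). A directed second segment whose 95% confidence interval covers 270° supports retracing.

Then distinguish that from aiming home. After 1.5 m south, the nest lies at atan2(−2.5, −1.5), about 239°. Calculate this for every ant and compare it with her heading using a paired circular test.

Report distance up to the segment where headings become uniform, remembering that weak orientation could escape detection.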